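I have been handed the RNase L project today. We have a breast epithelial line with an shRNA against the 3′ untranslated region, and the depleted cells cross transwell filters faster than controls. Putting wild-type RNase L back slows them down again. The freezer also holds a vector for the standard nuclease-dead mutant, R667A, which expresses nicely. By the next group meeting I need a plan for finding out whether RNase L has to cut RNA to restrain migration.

First, I need to switch the nuclease off by a second mechanism, from another domain. I will make Y312A, which changes one residue contacting the activator 2-5A and leaves the active site alone. R667A could fail because the substitution also disturbs conformation or partner binding, and a strong band would never reveal that. Another active-site mutant might share the fault. I can add the activator-binding mutant K240N/K274N, but it alters motifs that may hold domains together, so the single contact takes priority.

Second, I will clone residues 1–335, removing the nuclease while keeping the interaction domain whole. A shorter piece could fail just because I had cut into that domain.

Third, I will express these beside R667A, wild type and empty vector in the depleted cells. The constructs must lack the targeted untranslated region, and I will match their protein levels.

Fourth, I will transfect 2-5A or poly(I:C) and measure ribosomal RNA cleavage for each variant, both in cells without endogenous activity and in our line.

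Fifth, I will tabulate cleavage against rescue of migration. If Y312A is inactive and still slows the cells, that argues cleavage is dispensable even if R667A fails. A protein can fail for many reasons, but it cannot rescue using an activity it lacks. If every inactive variant fails, I will call a catalytic requirement more plausible but unproven. If I have only a failing R667A by the meeting, I will say the question is unresolved.

Finally, I must challenge any rescue. The evidence for cleavage-independent control of migration is thin, and Y312A could retain weak or selective cutting that a bulk assay misses. Rescue by the fragment in knockout cells would be stronger. Before blaming any failure on a lost partner, I will test binding by co-immunoprecipitation.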